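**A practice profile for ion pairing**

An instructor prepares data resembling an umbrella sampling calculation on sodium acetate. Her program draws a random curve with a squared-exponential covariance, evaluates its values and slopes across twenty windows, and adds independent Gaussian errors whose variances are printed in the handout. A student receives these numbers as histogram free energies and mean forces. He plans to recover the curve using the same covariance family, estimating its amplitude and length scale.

A hasty answer would wrongly reject the printed variances as too small. With real simulations, sampling variances omit kernel mismatch, so a Gaussian process may shrink its length scale to chase residuals. There, one infers a noise variance for histogram values and another for forces.

Here, however, the curve came from the very kernel family being fitted, and the added errors are independent with known variances. Nothing remains for extra noise to absorb. The student should put the printed variances on the covariance diagonal, hold them fixed, and estimate amplitude and length scale as planned.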